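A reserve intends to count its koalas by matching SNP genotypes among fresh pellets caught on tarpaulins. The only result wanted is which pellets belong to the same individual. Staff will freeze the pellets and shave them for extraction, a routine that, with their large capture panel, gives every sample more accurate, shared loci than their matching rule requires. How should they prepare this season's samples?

An identity comes from comparing loci called in both samples. Each informative locus lowers the chance that two animals match by accident, until further loci no longer alter the assignment.

Shaving frozen, untreated koala pellets leaves about two thirds of loci uncalled, against about a sixth when fresh pellets are shaken in lysis buffer and only the liquid is frozen. That gap matters when an analysis is short of loci. Here every sample already exceeds the requirement, so extra calls would give the same count. Freeze, shave and match as usual.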